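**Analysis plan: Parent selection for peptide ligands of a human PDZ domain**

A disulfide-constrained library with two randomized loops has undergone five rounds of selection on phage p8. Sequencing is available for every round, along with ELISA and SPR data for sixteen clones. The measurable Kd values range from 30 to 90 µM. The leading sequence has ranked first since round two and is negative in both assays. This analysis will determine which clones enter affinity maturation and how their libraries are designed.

Avidity allows p8 selection to enrich interactions that neither assay can detect, and initial affinity need not predict attainable affinity. A positive assay will therefore not be required for inclusion.

**Parents.** We will advance the early dominant clone, recorded as provisional with binding unconfirmed, together with the strongest confirmed binder.

**Verification.** Candidate phage will be titrated and challenged with confirmed peptide. Inhibition will suggest site overlap, but its absence will not disqualify the candidate. Single-position NNK variants covering all non-cysteine residues will undergo two pooled rounds. With amino acid frequencies F0 before and F1 after selection, gains will be scored as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conservation may reflect binding or folding, while preferences in untouched loops will flag possible additional contacts.

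**Exclusion.** The success rate of such candidates is unknown. We will drop the clone if target-free panning yields the same recovery and preferences.

**Maturation.** Untouched loops will be fully randomized in separate p8 libraries, retaining avidity and the original binding loops. About ten improved clones will move to p3. Those exceeding twice ELISA background will seed libraries with promising secondary loops fully randomized and binding loops softly randomized (70:10:10:10). SPR of folded synthetic descendants will determine the final ranking.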